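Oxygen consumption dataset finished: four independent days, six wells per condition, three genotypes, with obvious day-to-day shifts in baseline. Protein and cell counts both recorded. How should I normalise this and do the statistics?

I'd normalise to cell count and treat day as a block, giving n = 4. Use protein as a cross-check, or as the denominator if genotypes differ in cell size or the counts are unreliable.

Exclude failed wells, subtract non-mitochondrial respiration if measured, and average each condition's wells within each day. Log-transform those means, since day shifts are usually proportional, then fit a model with genotype and day as factors. In Prism, use repeated-measures one-way ANOVA matched by day. Follow with Dunnett's test against control, or Tukey's for all pairs. If you also have treatments, add treatment and its interaction with genotype.

Report fold changes with 95% confidence intervals, and plot daily means joined by day. Avoid testing values scaled to each day's control, which erases the control's variance.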